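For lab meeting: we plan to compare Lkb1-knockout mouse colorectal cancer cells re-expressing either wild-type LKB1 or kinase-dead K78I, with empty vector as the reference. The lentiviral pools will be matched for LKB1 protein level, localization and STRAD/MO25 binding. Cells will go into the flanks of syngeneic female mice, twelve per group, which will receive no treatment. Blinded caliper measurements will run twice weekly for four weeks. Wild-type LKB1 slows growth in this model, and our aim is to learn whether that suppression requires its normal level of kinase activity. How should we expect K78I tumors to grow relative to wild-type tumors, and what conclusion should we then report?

The prediction follows from what K78I removes. Lysine 78 helps position ATP for catalysis, so the substitution severely impairs phosphorylation of AMPK and its related kinases. Those substrates account for much of LKB1's known tumor suppression, so K78I tumors should grow faster than wild-type tumors and probably resemble empty vector. That remains an expectation, since a noncatalytic function could contribute in this model.

The main alternative explanation for failed suppression would be a mutant that is scarce, mislocalized or unable to assemble its complex. Matching protein level, localization and STRAD/MO25 binding addresses all three. Dominant-negative interference with endogenous LKB1 is not a concern in knockout cells, and pools average over integration sites and clonal quirks. Residual activity in K78I would undermine a claim that catalysis is entirely dispensable, but the stated question is whether the normal level is required, and a severely impaired mutant tests that.

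Immune recognition of vector products is shared across the groups. A new epitope created by the substitution is possible but unlikely, and it would tend to slow K78I tumors, so it could not readily explain a loss of suppression. Twelve mice per group with blinded, repeated measurements is a reasonable design for an established growth effect, and the concurrent wild-type and vector groups show whether that effect reproduces.

The conclusion should rest on the direct comparison of K78I and wild-type growth rates, with empty vector setting the scale. If K78I grows faster than wild type and tracks the vector, suppression requires normal kinase activity. Intermediate growth would mean that full suppression requires it, with the remainder attributable to residual activity or noncatalytic functions. Growth matching wild type, with a suitably narrow interval, would mean that normal activity is unnecessary.

The experiment should go ahead as planned. If K78I loses suppression as expected, there is little risk in reporting that LKB1 needs its normal kinase activity to restrain growth of these flank tumors.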